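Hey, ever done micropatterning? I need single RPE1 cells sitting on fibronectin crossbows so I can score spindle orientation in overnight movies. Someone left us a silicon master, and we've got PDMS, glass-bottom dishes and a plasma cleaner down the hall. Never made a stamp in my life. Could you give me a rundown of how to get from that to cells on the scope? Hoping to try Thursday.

Thursday is doable if you cast the stamps by Tuesday. The plan is to print fibronectin, then block the remaining glass with PLL-g-PEG. Order that now if you have none, along with some fluorescent fibrinogen to see the patterns.

First check that the master has recessed crossbows, roughly 30 to 40 µm across, and has been silanised, or PDMS may stick permanently. If unsure, give it an hour of fluorosilane vapour in a desiccator in the fume hood. Mix PDMS 10:1, pour about 5 mm deep, degas and cure at 65°C for at least four hours. Peel gently and cut several stamps to fit the glass well, notching the backs.

On the day, sonicate the stamps in ethanol and dry them. Cover their faces with 50 µg/mL fibronectin plus 5 to 10 µg/mL labelled fibrinogen for 30 to 45 minutes. Meanwhile, plasma-treat the dishes for about a minute. Rinse each stamp with water, blow it just dry and immediately place it on the glass. Tap lightly with tweezers, leave for a minute or two and lift straight up. Add 0.1 mg/mL PLL-g-PEG in 10 mM HEPES, pH 7.4, for 30 to 60 minutes, then rinse with PBS and keep wet.

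Check the fluorescence before seeding. Filled-in backgrounds mean too much pressure, smears mean a wet or sliding stamp, and gaps usually mean poor contact. Print four or five dishes, as the first couple are often duds.

Seed about 30,000 well-separated cells per 35 mm dish. Once they attach, usually in 20 to 30 minutes, wash off floaters by adding and removing medium together so the glass never dries. Allow two to three hours for spreading, then image every three to five minutes at 10× or 20×, at 37°C with CO₂. Snap the pattern at each position as your angle reference, and score anaphase in first divisions of cells that started alone.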